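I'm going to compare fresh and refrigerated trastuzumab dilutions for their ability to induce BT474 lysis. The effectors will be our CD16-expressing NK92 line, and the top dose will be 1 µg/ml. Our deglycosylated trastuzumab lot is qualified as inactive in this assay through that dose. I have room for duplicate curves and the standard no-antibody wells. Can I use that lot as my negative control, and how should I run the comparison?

Yes, use it. The concern with deglycosylated trastuzumab arises with primary human CD56+ cells, where a preparation can trigger killing of HER2-rich targets at high doses despite appearing silent in other assays. You are using NK92 cells, and this very lot is already shown to be inactive in your assay over your working range. That makes it a valid negative control.

Put the fresh and refrigerated samples on the same plate, with the same dilution steps and effector suspension. Keep the cell ratio and incubation time under which the control was qualified. Include the deglycosylated lot, your no-antibody wells and your usual spontaneous and maximum lysis controls.

Calculate specific lysis as you normally do, subtract the no-antibody value, and fit both trastuzumab curves. Compare their plateaus and, if the shapes agree, express the stored sample's relative potency as fresh EC50 divided by stored EC50. Repeat on separate days to estimate precision.

This comparison needs no donor testing or replacement reagent, so go ahead with the lot you have.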